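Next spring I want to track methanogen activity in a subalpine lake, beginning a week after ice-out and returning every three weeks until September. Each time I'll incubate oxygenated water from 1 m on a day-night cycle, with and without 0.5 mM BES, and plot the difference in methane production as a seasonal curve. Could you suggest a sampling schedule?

On every visit, preserve material for mcrA and methanogen 16S rRNA genes and transcripts at both ends of the incubation, since expression may not last. Your curve needs that support. BES stimulates net production in roughly a third of incubations like these, and one lake can respond differently from date to date, which could mimic a seasonal change in methanogens.

Measure triplicates every 6–24 hours through hour 96 so that late rises are caught. Repeat the pairing in darkness to assess light dependence and in 0.22 μm filtrate to detect abiotic production.

Why would an inhibitor give more methane? We don't know. It might stress photosynthetic bacteria into releasing the gas, but it could also suppress methane oxidation or serve as a substrate.

Whichever it is, label your curve as the response to BES, and assign no methanogen share to dates when production goes up. For flat or lowered rates, check the markers before judging, and mark methanogens as contributing on dates when a decrease comes with expression.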